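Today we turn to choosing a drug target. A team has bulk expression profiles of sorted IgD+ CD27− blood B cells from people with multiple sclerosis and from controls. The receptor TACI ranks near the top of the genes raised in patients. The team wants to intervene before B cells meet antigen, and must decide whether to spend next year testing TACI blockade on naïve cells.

That investment depends on which cells supplied the transcripts. TACI is abundant on memory B cells. A larger memory share in patient samples would lift it up the ranking without any naïve cell changing, and rechecking IgD and CD27 would reveal nothing.

So, before approving the project, recover immunoglobulin sequences from each person's data. Tabulate isotype and mutations per sequence, treating substantial mutation as evidence of memory even in IgM, and slight mutation as inconclusive. Estimate contamination per donor. If the groups differ, fit expression against disease plus contamination and rank the targets again. If TACI drops, or the two predictors cannot be separated, require confirmation in individual cells with unmutated receptors.

Do not assume the target is false. Memory cells can make up roughly a third of a computational CITE-seq naïve gate, but fluorescence sorting seems considerably cleaner, for reasons still unknown. Findings conflict, which is why you check locally.

Re-sorting with CD20, CD21 and CD24 deserves consideration only for proven contamination. That refinement is untested on physical sorts, reduces yield and does not equalise the groups.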